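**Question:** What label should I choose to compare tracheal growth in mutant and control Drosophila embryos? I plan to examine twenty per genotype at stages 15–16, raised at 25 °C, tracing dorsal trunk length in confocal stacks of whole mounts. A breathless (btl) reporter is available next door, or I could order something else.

**Best answer:** Whenever one marker stands for a tissue, ask whether anything else bearing it could end up in the measurement. That happens when being labelled is the only criterion for inclusion. It is a real problem in btl cell sorting, where amnioserosa, lateral ectoderm and endoderm are collected with trachea and midline, and a midline control can't make the resulting profile tracheal.

Your embryos remain intact, though. You will follow a continuous tube of unmistakable shape and position, so anatomy identifies everything you measure. A glowing patch of amnioserosa adds nothing to its length.

This is the kind of work that btl suits. Borrow the reporter, cross it into both genotypes, and trace the trunks between the same landmarks in stage-matched embryos.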